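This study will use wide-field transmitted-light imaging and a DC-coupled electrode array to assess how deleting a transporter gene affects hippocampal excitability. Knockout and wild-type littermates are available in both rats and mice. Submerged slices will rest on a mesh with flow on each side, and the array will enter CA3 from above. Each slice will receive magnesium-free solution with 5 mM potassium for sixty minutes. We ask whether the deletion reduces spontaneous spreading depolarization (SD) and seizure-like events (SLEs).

Each species will have its own primary endpoint: SD incidence in mice and SLE incidence in rats. A shared SD endpoint would mislead, because submerged wild-type rat slices, including juvenile ones, have almost no SD to reduce. Pooling would dilute a real effect, and a null result in rats would say little about the gene.

For sample size, we will assume control rates near 80% for mouse SD and 75% for rat SLEs. Evidence for these values is limited, so wild-type pilots will check them. All recordings will use two-sided flow, since top-only flow lowers mouse SD to around 20% and could imitate protection.

Blinded scorers will mark both events in every slice. SD will require a large negative DC shift with a slowly advancing optical front. SLEs will require bursts above 1 Hz with a small shift and nearly simultaneous brightening. Pilot distributions will fix the cutoffs.

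Within each species, logistic regression will estimate the genotype effect, with a random intercept for animal. Any group without SD will instead receive an approximate 95% upper bound of 3/n for n slices, flagged as optimistic because slices share animals.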